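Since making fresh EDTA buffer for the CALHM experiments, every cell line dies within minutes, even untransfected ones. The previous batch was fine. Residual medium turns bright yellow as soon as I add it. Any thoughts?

Your new buffer is almost certainly too acidic. Phenol red turns yellow below about pH 6.8, and an instant bright yellow with rapid death in every line suggests it is well below that. Put a drop on pH paper or check it with a freshly calibrated meter, alongside the old batch if you have any left.

Most likely the EDTA wasn't neutralised. Disodium EDTA gives a solution around pH 4 to 5, and the free acid is more acidic still, so check whether you used a different bottle this time. The next possibilities are that the HEPES was omitted or added as the free acid without adjustment, or that a misreading meter led you to overshoot with HCl. If the paper says acid while the meter says 7.4, suspect the electrode or its calibration standards.

I'd remake it, since rescuing this batch could leave another mistake in place. For 100 ml of 0.5 M stock, stir 18.6 g of disodium EDTA dihydrate into 80 ml of water, bring it to pH 8.0 with NaOH (roughly 2 g of pellets) and make up to volume. It won't dissolve fully until the pH approaches 8. A typical working buffer contains 140 mM NaCl, 5 mM KCl, 10 mM HEPES, 10 mM glucose and your usual EDTA concentration, commonly 0.5 to 2 mM. Adjust to pH 7.4 last, at the assay temperature, because EDTA releases protons when it binds any calcium or magnesium in your recipe.

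Try it on a spare well of untransfected cells for the full assay duration. Residual medium should stay reddish and the cells should exclude trypan blue, although some rounding and lifting is normal with EDTA. If they still die at the correct pH, check that osmolality is about 280 to 310 mOsm/kg, which will catch missing salt or a dilution error. Discard any data from the bad batch, as damaged cells leak ATP and take up dye.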